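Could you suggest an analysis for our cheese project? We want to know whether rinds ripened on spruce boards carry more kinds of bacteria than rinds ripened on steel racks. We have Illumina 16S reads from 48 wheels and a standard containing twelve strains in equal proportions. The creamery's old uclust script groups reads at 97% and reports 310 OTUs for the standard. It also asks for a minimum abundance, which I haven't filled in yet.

Start with 0.005% of total reads, and replace the clustering script. Increasing the minimum until the standard reads twelve would spare its plentiful strains while potentially stripping scarce, real residents from your rinds. Here is my plan.

1. Discard PhiX and other non-16S sequences, then rebuild the table with UPARSE or mothur, including chimera checking. Uclust can generate hundreds of false OTUs, so this change matters most.

2. Delete whole-table singletons and doubletons, followed by OTUs totalling less than 0.00005 × all reads.

3. Mask the shelf labels and count each library's OTUs at that setting and several above and below. Relax it if believable organisms abundant on a few wheels vanish.

4. Find the twelve strains, then align the surplus sequences to them in segments. Pieces from different parents indicate chimeras, and matches to rind libraries suggest cross-contamination. Resolve any several-fold excess at its source.

5. Rarefy and compare spruce with steel at each setting. Report a relative difference, because nobody knows the true number of taxa on a rind.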